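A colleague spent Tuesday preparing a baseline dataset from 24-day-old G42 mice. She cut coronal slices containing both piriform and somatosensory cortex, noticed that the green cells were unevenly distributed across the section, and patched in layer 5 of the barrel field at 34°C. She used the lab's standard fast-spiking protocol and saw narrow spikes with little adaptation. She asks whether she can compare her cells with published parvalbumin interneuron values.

A transgenic reporter marks a subset of interneurons, and which subset it marks can depend on the region. That matters when a line labels sparsely outside the area where it was characterized, as with the high-resistance, adapting G42 cells of piriform cortex. Her recordings, however, came from the barrel field. This is neocortex, where G42 is established as a marker of fast-spiking parvalbumin cells, and her traces agree. The standard protocol was appropriate. She should go ahead with the comparison, matching age and recording temperature as usual.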